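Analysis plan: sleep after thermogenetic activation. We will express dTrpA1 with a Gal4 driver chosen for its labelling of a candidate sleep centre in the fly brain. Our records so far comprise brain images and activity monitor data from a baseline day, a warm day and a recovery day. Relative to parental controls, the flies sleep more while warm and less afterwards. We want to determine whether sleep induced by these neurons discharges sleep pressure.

Before inferring homeostasis, we will test whether both phases survive removal of ventral nerve cord expression. Many brain drivers label cord neurons, which could cause the later decrease independently. Parental controls cannot locate the responsible cells.

We will run driver > dTrpA1 flies and both parental controls, each with and without tsh-Gal80, which represses Gal4 in the cord. All will undergo baseline at 22°C, 24 hours at 29°C and a full recovery day together, with sex and lighting unchanged. GFP imaging at identical settings must show lost cord signal and retained target labelling.

For activation and recovery separately, effect = (experimental sleep − its baseline) − (control sleep − its baseline). We will test directly whether Gal80 changes each effect.

If comparable induction persists without the decrease, we will attribute the decrease to tsh-expressing cells and will not call it rebound. If both persist, homeostasis stays possible but unproven. If both vanish, neither belongs to the brain target alone. Evidence for this separation comes from one driver, so we assume no outcome.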